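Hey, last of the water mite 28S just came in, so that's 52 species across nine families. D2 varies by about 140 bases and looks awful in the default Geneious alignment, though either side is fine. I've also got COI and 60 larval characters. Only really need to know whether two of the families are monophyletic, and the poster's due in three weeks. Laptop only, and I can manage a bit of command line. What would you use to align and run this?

I'd use MAFFT and IQ-TREE, which will both finish within hours on a laptop.

- Align 28S with E-INS-i (`mafft --genafpair --maxiterate 1000`), which suits conserved blocks flanking variable stretches. Align COI by translation.
- Concatenate, partition by gene and COI codon position, and run with `-m MFP+MERGE -B 1000 -alrt 1000`. Look for ultrafast bootstrap of at least 95 and SH-aLRT of at least 80.
- Repeat without the ambiguous parts of D2. If both families hold either way, stop polishing the alignment.
- Add the larval characters as an MK+ASC partition, dropping invariant ones, or combine everything in TNT if you prefer parsimony.

If either family breaks up, constrain it to be monophyletic and compare trees with an AU test. Unless monophyly is rejected, call it unresolved on the poster.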